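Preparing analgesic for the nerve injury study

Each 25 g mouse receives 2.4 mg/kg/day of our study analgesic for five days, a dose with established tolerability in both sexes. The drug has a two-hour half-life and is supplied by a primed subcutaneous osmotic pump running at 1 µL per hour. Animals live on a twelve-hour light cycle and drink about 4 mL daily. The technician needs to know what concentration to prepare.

The natural starting point is to divide the daily dose by the daily volume, and here that is correct.

1. Confirm the route. Short-lived drugs leave daytime gaps when delivery depends on nighttime drinking, but this pump runs constantly.
2. Multiply 2.4 mg/kg/day by 0.025 kg, because dosing is by weight. Each mouse needs 0.06 mg daily.
3. Divide by the pump's output of 0.024 mL per day, and prepare 2.5 mg/mL.
4. Implant and monitor pain as usual, since steady delivery needs no adjustment for the light cycle.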